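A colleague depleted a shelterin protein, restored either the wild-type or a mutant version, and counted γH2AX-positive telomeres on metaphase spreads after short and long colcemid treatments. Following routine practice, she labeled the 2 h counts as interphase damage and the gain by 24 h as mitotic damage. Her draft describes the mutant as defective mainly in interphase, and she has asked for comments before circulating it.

The draft's conclusion needs a measurement that has not been made, because no interphase cell was scored. Telomeres normally withstand roughly four hours of arrest, but that delay depends on shelterin itself, and certain TRF2 substitutions seem to shorten it. If her mutant does likewise, as much as its entire 2 h excess has been credited to the wrong phase.

She should leave that excess unassigned and stain untreated cultures of control, knockdown-plus-vector, wild-type rescue and mutant cells. Scoring 45 interphase nuclei per line in three biological replicates is workable. Depletion must increase the foci and wild-type protein must suppress them, or an absence of damage will mean little.

She should then subtract the wild-type rescue mean from the mutant mean in each replicate, treating nuclei and each arrest time separately. Extra foci in nuclei would support at least partial inheritance. Normal nuclei alongside extra foci at 2 h would indicate that deprotection starts early in mitotic arrest. In that case, her subtraction measured only the later part of the mitotic damage.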